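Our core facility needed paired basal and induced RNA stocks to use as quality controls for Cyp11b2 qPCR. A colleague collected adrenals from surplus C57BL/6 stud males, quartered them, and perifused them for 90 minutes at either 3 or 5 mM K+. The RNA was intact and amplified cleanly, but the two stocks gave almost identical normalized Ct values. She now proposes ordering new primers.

The donors are a likelier explanation than the primers. Isolated male mouse adrenal tissue is not expected to raise Cyp11b2 under these conditions, so both stocks may truly be basal. Remake them from eight-week-old females, which should give roughly a twofold difference. Include the protocol's overnight potassium-deficient feed (under 0.02%), though whether it is required is unknown. Verify induction between each animal's two glands before pooling RNA. Because the male pattern is only lightly documented, running a few males in parallel would help confirm the diagnosis.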